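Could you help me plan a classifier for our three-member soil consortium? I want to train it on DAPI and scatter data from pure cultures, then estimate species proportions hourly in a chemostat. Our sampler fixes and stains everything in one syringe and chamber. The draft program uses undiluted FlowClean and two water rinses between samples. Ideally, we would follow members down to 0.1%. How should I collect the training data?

First dilute the FlowClean to 1%, using one part in 99 parts ultrapure water, and keep both rinses. At full strength it cleans little better than water, and both that and 10% can alter DAPI patterns, so your classifier could learn artifacts. Few species have been checked, so confirm that each training culture matches its manually stained counterpart.

Allow for roughly 1–4% of each sample's cell concentration appearing in the next. Separate training cultures with water blanks, and verify rare members independently, because carryover after an abundant sample can swamp 0.1%.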